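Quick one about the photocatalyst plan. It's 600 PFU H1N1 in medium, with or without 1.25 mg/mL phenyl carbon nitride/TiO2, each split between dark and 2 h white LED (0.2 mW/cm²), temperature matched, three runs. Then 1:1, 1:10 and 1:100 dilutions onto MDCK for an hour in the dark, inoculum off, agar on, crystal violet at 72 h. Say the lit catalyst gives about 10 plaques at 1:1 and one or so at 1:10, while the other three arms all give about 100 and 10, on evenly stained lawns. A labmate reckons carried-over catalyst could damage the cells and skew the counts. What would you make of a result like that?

The detail I'd look at first is that your dark catalyst arm carries the same amount of powder onto the cells as the lit one, yet gives the same count as virus with no catalyst at all. That is a direct test of your labmate's idea. If the particles harmed the MDCK cells enough to affect plaque formation, or simply mopped up virus, that arm would be low too.

For carryover to explain the result, the catalyst would have to harm cells only after illumination. But adsorption happens in the dark, and the hydroxyl radicals, singlet oxygen and superoxide made under the lamp will be gone well before then. A little peroxide could persist, but at such weak illumination, followed by dilution and only an hour's contact, it is unlikely to matter. Cell damage sufficient to remove nine plaques in ten should also leave thin or patchy staining, and your lawns are even. The 1:10 wells point the same way, since a toxic effect should ease on dilution and the drop remains about tenfold, although a count of one is too small to carry much weight.

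So I'd read it as real, light-dependent inactivation of the virus. The light-only arm shows that the LED alone does nothing measurable, the dark catalyst arm shows the same for the material, and matching temperature excludes heating. Going from about 100 plaques to about 10 is roughly a 90% loss of infectivity, or one log, after 2 hours at 0.2 mW/cm² with 1.25 mg/mL catalyst. Calculate it from the 1:1 wells and report the spread across the three runs, since counts near 10 vary by about three through chance alone. Carryover gives you no reason to change the plan.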